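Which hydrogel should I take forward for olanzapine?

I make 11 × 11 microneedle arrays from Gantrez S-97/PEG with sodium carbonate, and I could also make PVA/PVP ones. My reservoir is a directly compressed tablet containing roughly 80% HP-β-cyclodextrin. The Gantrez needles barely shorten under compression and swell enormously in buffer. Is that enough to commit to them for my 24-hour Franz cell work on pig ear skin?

No, and with that tablet I would begin with PVA/PVP. Reservoirs rich in HP-β-cyclodextrin can make your Gantrez formulation leave its tips in the skin by 24 hours. Compression only describes the dry needle, and swelling in buffer leaves out the concentrated excipient. PVA/PVP swells roughly a fifth as much, yet you can expect broadly similar delivery with a better prospect of complete removal.

Here is how to decide.

1. Prepare an aqueous blend of 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight. Cast it, dry it and crosslink at 130 °C for three hours.
2. Put replicate arrays of each gel into skin under your actual tablet for all 24 hours. This step matters most, since survival depends on the combination.
3. Run the same setup with glucose swapped for the cyclodextrin. It is similar to cyclodextrin's building blocks but cannot form inclusion complexes, which helps distinguish an excipient effect from ordinary swelling or peeling damage.
4. Take both the array and the skin to the microscope before you wipe. Anything lodged in a hole may be a tip, so check the corresponding needle before calling it olanzapine.
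5. Report each replicate's loss as 100 × needles missing tips / needles originally present. Your denominator is 121 if the array started complete.
6. Drop any gel that breaks only with cyclodextrin. If the controls break too, investigate cure, swelling and handling. Then rank the intact candidates by permeation.

Don't try to rescue Gantrez by leaving out the cyclodextrin, as you should then expect little or no olanzapine to get through.

The evidence here is narrow and qualitative. The mechanism is unproven, and neither the share of tips lost nor the onset is known. Less cyclodextrin, a different cyclodextrin, carbonate-free gel or shorter wear would each need this same test.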